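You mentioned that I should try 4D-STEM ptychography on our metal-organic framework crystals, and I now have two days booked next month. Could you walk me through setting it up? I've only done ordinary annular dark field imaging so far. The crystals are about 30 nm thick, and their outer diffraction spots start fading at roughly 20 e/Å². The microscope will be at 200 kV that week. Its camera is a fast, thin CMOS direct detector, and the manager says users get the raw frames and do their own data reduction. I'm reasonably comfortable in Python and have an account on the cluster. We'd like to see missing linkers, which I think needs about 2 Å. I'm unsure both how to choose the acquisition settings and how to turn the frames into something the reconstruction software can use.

I'd use defocused-probe ptychography with electron counting, at 10 to 15 e/Å². Reaching 2 Å is plausible with unit-cell averaging, but expect to see linker-deficient regions rather than single vacancies.

Start with a 10 mrad convergence semi-angle, 50 nm defocus (a 1 nm probe) and 2.5 Å steps over 256 by 256 positions. That allows about 75 electrons per position, or 0.12 pA at 10,000 frames per second, so ask now about low currents and scan synchronisation. Make the bright-field disc about 100 pixels across to keep hits separate, ideally recording to twice its radius. Find a zone axis that separates the linkers using minimal dose, and focus nearby.

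Record darks, a gain reference and a vacuum probe. Subtract the dark, correct the gain, threshold at four to five sigma and group touching pixels with scipy.ndimage.label. Count each cluster as one electron at its centre, since its brightness is mostly random. Bin into a four-dimensional array, keeping the raw frames.

In py4DSTEM, estimate defocus and scan rotation with a parallax reconstruction, then run single-slice ptychography before trying five or six slices. If it won't converge, use the parallax image, and collect some focused, finer-stepped scans for integrated centre-of-mass imaging as insurance.

Simulate the experiment in abTEM beforehand to check linker visibility, and spend the first morning calibrating on gold.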